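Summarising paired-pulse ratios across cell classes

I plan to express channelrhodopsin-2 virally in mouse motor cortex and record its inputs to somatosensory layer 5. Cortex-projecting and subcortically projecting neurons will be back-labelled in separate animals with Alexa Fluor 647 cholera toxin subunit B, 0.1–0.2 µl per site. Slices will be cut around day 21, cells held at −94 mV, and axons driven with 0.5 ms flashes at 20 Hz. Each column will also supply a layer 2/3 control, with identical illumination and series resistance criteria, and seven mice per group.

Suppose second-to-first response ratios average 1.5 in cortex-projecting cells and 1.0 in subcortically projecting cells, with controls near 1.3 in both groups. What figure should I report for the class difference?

Let's ask what our ratio responds to. It compares two inward currents 50 ms apart, so it reflects transmitter release, but also how reliably channelrhodopsin fires the axons a second time. Opsin desensitisation and direct illumination of terminals can shift it, and because the classes come from separate animals, differences in expression could imitate a class difference.

If that were the whole story, we'd expect the layer 2/3 controls to shift as well, since they share the injection, slice and illumination. We would need a roughly 50% bias between groups, yet both controls sit near 1.3. That makes a preparation effect an unlikely explanation, although the absolute ratios remain specific to optical stimulation.

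Could something else contribute to the current? At −94 mV we are probably near the chloride reversal potential with a usual low-chloride internal, so recruited inhibition should add little. Retrograde viral uptake could give some neurons projecting to motor cortex their own photocurrent. However, that would begin during the flash, without synaptic delay, and would be easy to recognise. It would also tend to depress on the second pulse, so it would not create the facilitation we see in that class.

With no true class difference, then, we'd expect similar ratios in the two layer 5 populations. Instead, one facilitates by 50% and the other shows no net change. Dividing by the controls gives about 1.15 and 0.77, whose ratio is still 1.5, so normalisation leaves the comparison unchanged.

We should report a paired-pulse ratio difference of 0.5, or 1.5 in cortex-projecting versus 1.0 in subcortically projecting neurons, equivalent to a 50% higher ratio under 20 Hz optical stimulation. Give its confidence interval based on the seven mice per group, and show the matching 1.3 controls alongside.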